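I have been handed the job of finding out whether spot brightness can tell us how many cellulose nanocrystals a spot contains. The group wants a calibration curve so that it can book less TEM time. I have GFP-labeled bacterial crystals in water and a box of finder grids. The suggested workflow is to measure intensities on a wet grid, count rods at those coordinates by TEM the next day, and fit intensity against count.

My curve means something only if each count belongs to the object I measured. Overnight drying could shuffle the rods and merge singles into clusters, giving me false counts. Measuring them dry would cost too much fluorescence. I will instead deposit them in 1% gelatin, made from equal masses of suspension and 2% stock, warmed for 15 minutes at 45 °C and cooled. That should leave them separate, luminous, immobile and countable by TEM. I will fit only spots whose surroundings match across both images. Whether brightness actually predicts number remains mine to test.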